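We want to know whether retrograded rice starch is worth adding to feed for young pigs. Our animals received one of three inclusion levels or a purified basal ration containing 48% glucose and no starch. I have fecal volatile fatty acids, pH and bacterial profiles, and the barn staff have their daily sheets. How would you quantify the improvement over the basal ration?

Start with the barn sheets, and compare stool consistency, intake and growth by ration. In dogs, similar sugar loads can produce diarrhea, probably by pulling water into the gut. A sick control's low acids, high pH and shifted bacteria then make starch look beneficial. The evidence is mixed and pigs may respond differently, so verify this in your animals.

If the basal group scoured, name that as the likely explanation and compare only the tolerated rice levels, accepting that differences may be small. If its stools were normal, keep your planned comparison.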